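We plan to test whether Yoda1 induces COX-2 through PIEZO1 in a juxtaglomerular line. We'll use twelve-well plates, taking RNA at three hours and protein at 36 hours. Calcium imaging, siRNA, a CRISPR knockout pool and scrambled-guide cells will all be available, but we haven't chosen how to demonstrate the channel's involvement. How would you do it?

Your claim concerns events long after the initial stimulus. By then a drug may be working through additional pathways, so evidence about its first action needn't carry over.

Imaging the knockout alone could therefore give PIEZO1 too much credit for COX-2, even though calcium regulates that gene.

Channel deletion can eliminate this induction, but abolishing Yoda1's calcium signal doesn't always abolish its slower effects. Other groups' results are mixed, so test RNA and protein each in their own right.

Run both genotypes together at several doses, with vehicle at both times, in at least three independent experiments. Confirm calcium loss at each passage, up to the top dose. Test whether genotype changes each response, attribute only the eliminated portion to PIEZO1, and corroborate with siRNA. Should any induction survive, withhold the term "off-target" until you see it in validated null clones.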